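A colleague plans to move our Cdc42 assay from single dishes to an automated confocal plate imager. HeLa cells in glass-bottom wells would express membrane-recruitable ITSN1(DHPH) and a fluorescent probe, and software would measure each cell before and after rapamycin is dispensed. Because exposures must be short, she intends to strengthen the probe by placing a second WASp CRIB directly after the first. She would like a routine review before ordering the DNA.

The imaging plan is sound, but the probe needs changing. With a recruitable Cdc42 activator present in HeLa cells, a back-to-back WASp pair occupies the plasma membrane ahead of any stimulus. Changing the microscope does not alter that. The software would be looking for movement to a place where the probe already sits.

I recommend the following procedure.

1. Fuse just one WASp CRIB to dimericTomato. This is the change that matters most. It roughly doubles the response of a lone domain while partly preventing membrane binding at rest. Putting the fluorescent protein between two CRIBs also reduces resting binding, but the gain in response is smaller.

2. Coexpress the probe with the activator, its membrane anchor and a plasma membrane marker in a separate color. Have the software draw cell outlines from the marker, since the probe's distribution will change during the run.

3. Image each field before dispensing. Measure a cytosolic region clear of the nucleus and cell edge, along with a cell-free region for background.

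4. Dispense rapamycin to a final concentration of 100 nM and return to the field about five minutes later with the same settings. Stagger the additions so that every well gets the same interval.

5. Compare the marker images and discard cells that have changed shape, because that can alter cytosolic brightness without any relocation.

6. Subtract background from both readings and compute depletion as 100 × (1 − after/before). Expect the cytosol to lose about a third of its signal, and choose an exposure that resolves a drop of that size.

She can read the result as a Cdc42 response. Although WASp CRIB binds overexpressed active Rac1, her cells will have no such construct, and the dimer responds to activation of endogenous Cdc42 but not Rac or Rho. She should order the single-CRIB dimericTomato fusion and run the plates with that.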